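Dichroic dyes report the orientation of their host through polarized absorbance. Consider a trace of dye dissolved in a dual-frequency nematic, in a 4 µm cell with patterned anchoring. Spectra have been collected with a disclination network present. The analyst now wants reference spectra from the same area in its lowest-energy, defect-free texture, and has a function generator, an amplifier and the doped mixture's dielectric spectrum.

Read off the crossover, the frequency at which the dielectric anisotropy vanishes. At a constant, moderate amplitude near 8 Vrms, lower the frequency slowly from about three times that value to half of it. Passing through crossover agitates the director and disrupts the network. Stay at the final frequency until the sample stands mostly upright without lines, then remove the field. Simply applying a low frequency can leave enough structure for the network to regrow and contaminate the reference. Support for this procedure is qualitative, so examine each relaxed sample microscopically before recording.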